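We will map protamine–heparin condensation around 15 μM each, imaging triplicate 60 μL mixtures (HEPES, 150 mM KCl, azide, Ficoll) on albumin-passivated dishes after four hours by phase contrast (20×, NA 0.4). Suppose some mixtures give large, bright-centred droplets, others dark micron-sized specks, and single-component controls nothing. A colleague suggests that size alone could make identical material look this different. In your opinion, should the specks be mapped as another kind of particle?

The specks are close to the resolution limit, which at NA 0.4 is roughly 0.8 μm. A micron-sized sphere and an irregular aggregate of the same size will therefore both look like dots.

The difference in brightness does not separate them either. In ordinary positive phase contrast, a small object with a higher refractive index than its surroundings looks dark. In larger droplets of the same material, shade-off lightens the centre, and the greater phase delay can reverse the contrast altogether. Your colleague is right that size alone could produce both appearances. Size could also easily vary across this map, since excess charge from either polymer can keep droplets from merging.

The empty controls show that the specks need both components, but do not reveal whether they are liquid or solid. I would not map them as another kind of particle on this evidence. Score both as condensed material and annotate size. A separate category would need further evidence, such as higher-NA imaging showing that specks stick into irregular clusters while droplets fuse and round up.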